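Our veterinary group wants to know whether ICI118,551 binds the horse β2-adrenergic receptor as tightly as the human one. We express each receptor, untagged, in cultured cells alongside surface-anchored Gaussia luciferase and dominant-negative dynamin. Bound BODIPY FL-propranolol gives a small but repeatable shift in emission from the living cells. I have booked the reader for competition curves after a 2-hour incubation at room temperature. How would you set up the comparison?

Move the incubation onto ice for both species. With β2 receptors at room temperature, small doses of ICI118,551 lift the signal before larger doses displace the tracer. The drug may bring more receptors to the surface, which your dynamin mutant would not prevent. Distorted fits could then masquerade as a species difference. Cold incubation restores a normal curve.

Combine cells, 300 nM tracer and the competitor series in HEPES-buffered saline, including tracer-only, tracer-free and saturating-competitor wells. After 2 hours on ice, add 5 µM native coelenterazine and immediately read 530/480 nm emission without washing.

Subtract the tracer-free ratio and express everything relative to tracer alone. Look for reproducible values above 100%, and keep them visible. If the curves fall monotonically, fit one site and calculate Ki = IC50/(1 + [tracer]/Kd), measuring each receptor's own Kd on ice. Verify that extending the incubation does not move either IC50.

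The mechanism is unproven, and I cannot say whether the horse receptor shows the rise. A parallel room-temperature plate will tell you.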